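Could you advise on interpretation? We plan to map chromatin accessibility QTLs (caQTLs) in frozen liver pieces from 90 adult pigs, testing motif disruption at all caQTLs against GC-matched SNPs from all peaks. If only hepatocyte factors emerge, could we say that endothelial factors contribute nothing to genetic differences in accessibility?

You would be judging a minority from a measure of the whole, where uninvolved parts can drown it out. Reaction-time studies probably suffer similarly: changing a learned sequence slows people at first, but the average includes later trials in which they have adapted.

Here, caQTLs outside endothelial regions could wash out an endothelial motif's enrichment, so your claim could rest on a false negative. This happens in fly tissue, and I would suspect it in liver.

To check, get cell-type region sets from a single-cell ATAC atlas of adult pig liver. Other animals are fine. Repeat the test in each set, limiting both caQTLs and non-associated controls to it, and correct across motifs and sets. Hidden motifs should strengthen, provided their caQTLs were detectable in bulk.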